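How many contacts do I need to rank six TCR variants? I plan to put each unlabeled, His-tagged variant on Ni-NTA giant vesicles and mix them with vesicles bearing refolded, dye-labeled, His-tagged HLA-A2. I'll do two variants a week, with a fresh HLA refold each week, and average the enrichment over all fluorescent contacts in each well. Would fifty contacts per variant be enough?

Before choosing a number, look at what goes into the average. You are pooling like-with-like contacts and mixed ones, assuming that the first kind contribute no binding. Yet a membrane-bound protein can hold on to copies of itself across a gap, probably through many weak, aligned interactions. More sampling only makes that contribution more precise.

In your wells, HLA–HLA pairs could make a dead variant look like a binder. If their strength differs between refolds, the week could also decide the ranking.

Refolded, labeled class I peptide-MHC is capable of adhering and enriching with no TCR present, so budget for measuring that. Give every refold an HLA-only well at the assay loading, alongside CD2 alone as a negative and CD2 vesicles with CD58 vesicles as a positive. Calculate contact intensity over the summed free intensities of both vesicles, after background subtraction. Mark the TCR vesicles with a lipid dye, and rank on mixed pairs only. Run all six variants against each of at least three preparations, and let the scatter among those means tell you whether fifty contacts suffice.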